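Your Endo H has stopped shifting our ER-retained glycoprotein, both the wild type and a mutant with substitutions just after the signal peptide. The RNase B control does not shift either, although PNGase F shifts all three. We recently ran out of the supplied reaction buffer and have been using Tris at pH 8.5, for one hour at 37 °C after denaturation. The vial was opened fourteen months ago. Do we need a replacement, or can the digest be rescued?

The digest can very probably be rescued, because the buffer is the likeliest problem. Endo H works best at around pH 5 to 6 and has little activity at pH 8.5, whereas PNGase F works well there. The RNase B failure points to the reaction rather than your proteins, so don't read anything into the mutant yet.

Make 50 mM sodium citrate at pH 5.5, or 50 mM sodium acetate at pH 5.5 to 6, as the final reaction buffer. Denature the sample in 0.5% SDS and 40 mM DTT for ten minutes at 95 °C, cool it, and dilute it about twofold into the reaction. Add 1 µL of enzyme per 20 µL and incubate for one hour at 37 °C. If your samples already contain much Tris, it can hold the pH up, so spot a mock reaction on pH paper and precipitate or exchange the sample if necessary.

Before using more of your glycoprotein, test 2 to 5 µg of RNase B in the new buffer with and without Endo H, alongside a PNGase F digest. On a 15% gel, it should drop from about 17 to about 14 kDa. A complete shift means that the vial is fine, and you can repeat the wild type and mutant with the same controls. Endo H leaves one GlcNAc at each site, so its product may run fractionally above the PNGase F product.

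A partial shift at the correct pH suggests that the enzyme has weakened, in which case use two or three times as much or digest overnight, keeping the enzyme stock below a tenth of the reaction volume. Fourteen months is not in itself a reason to discard a properly stored vial. If RNase B still does not move overnight, replace the enzyme, or first confirm the fault with a little borrowed from another lab.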